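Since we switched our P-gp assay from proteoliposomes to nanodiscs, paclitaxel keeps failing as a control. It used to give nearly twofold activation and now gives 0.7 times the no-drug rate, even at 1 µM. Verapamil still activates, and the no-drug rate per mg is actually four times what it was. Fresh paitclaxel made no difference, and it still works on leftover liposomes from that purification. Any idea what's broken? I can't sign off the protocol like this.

Probably nothing is broken. P-gp's basal rate and drug response depend strongly on its lipid environment, and a weak activator in liposomes can lower the rate in nanodiscs. Your fresh drug and liposome checks clear the paclitaxel and the purification, while verapamil shows that the discs still respond.

Look at the absolute rates. If the old basal rate was 1, paclitaxel took it to nearly 2. Now basal is 4 and paclitaxel gives 2.8. The paclitaxel-bound protein may be cycling much as before, but against a faster baseline that reads as inhibition. Better ATP access in discs can also raise the rate per mg, though that alone wouldn't reverse the response.

To confirm, run paclitaxel from about 10 nM to 10 µM with matched DMSO, with and without roughly 30 µM verapamil. Expect a saturable decrease and suppression of verapamil activation. Include vanadate and empty discs to check for background ATPase, and make sure the faster reaction is still linear.

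Then sign off with verapamil as the activation control, setting new acceptance ranges from three independent disc preps and recording absolute rates alongside fold changes. If the protocol must detect weak activators such as paclitaxel by stimulation, keep proteoliposomes for that purpose.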